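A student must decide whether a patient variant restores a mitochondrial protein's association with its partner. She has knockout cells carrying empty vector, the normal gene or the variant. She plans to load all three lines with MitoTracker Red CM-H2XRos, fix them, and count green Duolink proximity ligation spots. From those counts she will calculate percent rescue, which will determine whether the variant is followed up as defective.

**Why might her plan misclassify the variant?**

The dye can lower the number of spots detected. Its uptake depends on membrane potential, which may differ among the lines, so identical loading could cause unequal losses and distort the rescue value.

**How should she obtain that value?**

She should count on coverslips that never receive MitoTracker, using whole-cell projections and one threshold set from dye-free negative controls. With each term in spots per cell, percent rescue = 100 × (variant − empty) / (normal − empty). Parallel stained coverslips show location in single planes and give mitochondrial volume. If potential differs, she should measure content by immunofluorescence. If content differs, she should also calculate rescue from mean dye-free counts divided by mean content.

**Could she correct stained counts instead?**

No established factor exists, because evidence on the loss is slight. She can measure it in each line as 1 − (stained count / unstained count), with identical imaging. Stained counts are acceptable only if losses are similar across lines and small relative to the difference she wants to detect.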